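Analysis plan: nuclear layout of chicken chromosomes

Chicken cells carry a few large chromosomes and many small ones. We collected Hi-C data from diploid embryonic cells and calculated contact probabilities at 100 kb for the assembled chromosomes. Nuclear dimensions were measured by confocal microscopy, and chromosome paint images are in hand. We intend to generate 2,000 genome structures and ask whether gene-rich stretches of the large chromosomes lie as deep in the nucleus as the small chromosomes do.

Contacts between chromosomes are individually rare but so plentiful that, in aggregate, they determine where modeled chromosomes sit. A routine 1% noise filter strips out much of that information, blurring compartments and biasing the depths we want to compare.

Our priority is therefore to keep contacts that occur in only a handful of structures. For 1,000 structures at 200 kb, the working interchromosomal threshold is about 0.002, and 0.008 is too high. That guidance rests on idealized fibroblast simulations and leaves ligation noise and lower thresholds untested. Our design needs its own calibration.

1. Designate one modeled chicken population as ground truth and simulate its contact map.

2. Reconstruct it with our software, bin size and population size at thresholds of 0.02, 0.008, 0.004, 0.002 and 0.001, with three replicates apiece. Select a threshold that restores the known radial profiles. Expected occupancy is the number of structures multiplied by the probability, so 0.002 means four structures here and 0.001 means two. Neither count is grounds for exclusion.

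3. Fit the real map down to that threshold, choosing the within-chromosome threshold separately. Work from frequent contacts to infrequent ones, cycling between contact allocation and coordinate optimization until each level converges.

4. Examine radial profiles and A/B separation over the last levels and in independent fits. Drift exceeding the scatter among fits shows continuing dependence on the threshold. A good violation score cannot excuse an early finish, as it covers only the contacts supplied.

5. Test predicted depths against the chromosome paints, which stay out of the fit. A well-folded chromosome can still be misplaced, and a noisy library makes this test more important.

6. Should interchromosomal capture be poor, seek lamin DamID and additional FISH data as joint restraints. DamID is also worth considering if the confocal images show flattened nuclei.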